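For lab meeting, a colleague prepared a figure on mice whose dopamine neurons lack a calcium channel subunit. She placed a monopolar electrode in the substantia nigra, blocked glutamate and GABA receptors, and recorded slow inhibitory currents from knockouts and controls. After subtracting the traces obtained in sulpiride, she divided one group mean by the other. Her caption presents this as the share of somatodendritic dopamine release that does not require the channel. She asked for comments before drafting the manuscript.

The figure probably overstates what survives. Sulpiride establishes that the current depends on D2 receptors, but it cannot identify which cells supplied the transmitter. Her electrode also activates norepinephrine axons, which retain the channel and stimulate those receptors. Their contribution is easy to miss in controls, yet it can account for around half of what a knockout has left. Evidence for that size is limited, and it may vary with the electrode, so she should determine it on her own rig.

She should repeat the recordings identically in both genotypes:

1. Evoke one response per minute and average three stable baseline peaks.
2. Inhibit the norepinephrine axons with the α2 agonist UK14,304 at 1 µM, and average three settled peaks after about eight minutes.
3. Replace it with 1 µM idazoxan for a similar period, checking that the response comes back.

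The revised figure should give the knockout mean from step 2 as a percentage of the control mean from step 2, next to the original ratio. Its caption should say "UK14,304-resistant D2 transmission." Even that remainder does not prove independence from the channel, because some protein may linger after deletion.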